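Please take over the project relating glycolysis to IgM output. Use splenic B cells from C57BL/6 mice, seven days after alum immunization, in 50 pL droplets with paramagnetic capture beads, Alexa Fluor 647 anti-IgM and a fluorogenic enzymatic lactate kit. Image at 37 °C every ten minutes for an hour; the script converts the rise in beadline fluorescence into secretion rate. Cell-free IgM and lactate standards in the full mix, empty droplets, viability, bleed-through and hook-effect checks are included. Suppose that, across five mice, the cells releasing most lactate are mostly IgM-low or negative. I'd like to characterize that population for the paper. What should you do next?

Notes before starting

Before describing these cells, I need to know whether they were IgM-low when they entered the droplet. Five mice make chance unlikely, but anything the assay does to a cell would repeat in all five.

Could strong secretors saturate the beads and give a flat slope? That would mimic my result, but the hook-effect checks address it, and bleed-through is covered too. Dying cells could spill lactate while secreting nothing, though the viability check argues against outright death. Class switching is a credible biological explanation, since a glycolytic IgG1 plasmablast at day seven would look IgM-negative. That would be worth pursuing once I trust the measurement.

What bothers me is that each cell spends an hour sealed in with the lactate reaction. Just 5 fmol in 50 pL is 100 µM. If the kit uses lactate oxidase, each lactate consumed produces a peroxide, which peroxidase clears only while probe remains, and the oxidized dye accumulates as well. A dehydrogenase kit would instead build up its own redox products. Either way, the cells releasing most lactate get the largest dose. IgM assembly depends on controlled disulfide formation, so secretion could stall while the membrane stays intact, and my script would report a low rate. Standards in the full mix contain no cell to inhibit, and neither do empty droplets. The kit could therefore be creating the inverse relationship.

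I'll hold the characterization and split one fresh preparation between droplets with the complete mix and droplets lacking the lactate enzymes, comparing the frequency of IgM secretors and their rates in each ten-minute interval. I don't need a lactate reading in both arms, because lost secretors will show in the distribution. If omitting the enzymes restores them or prevents a progressive slowdown, the assay needs fixing. If the arms match, I'll characterize the population, starting with IgG. Interference is only a risk, perhaps less likely than real biology, but plausible enough to justify one run.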